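When different candidates are tested at a single setting, those whose optimum happens to be nearby get an unearned advantage.

Consider the repair enzyme APE1, which cuts DNA where a base is missing. In its usual buffer, plain sites are cut quickly and peptide-bearing ones hardly at all. Lowering magnesium and pH allows slow cutting of the latter, although the reason is unknown.

Or consider sensors built from aptamers, DNA strands that change shape on binding a target. An aptamer can signal well at one temperature and give nothing at another, probably because it starts from a different fold. In both cases, one test confuses unsuitable conditions with inability.

**Exercise**

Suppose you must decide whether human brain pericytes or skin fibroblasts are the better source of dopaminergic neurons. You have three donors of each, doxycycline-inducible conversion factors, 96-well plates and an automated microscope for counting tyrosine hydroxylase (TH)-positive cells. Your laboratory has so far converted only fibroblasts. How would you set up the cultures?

**Solution**

The cell types are the candidates, like the DNA sites or aptamers, and the medium takes the place of buffer or temperature. Reusing the laboratory's recipe could underrate pericytes. Medium has several ingredients, however, so testing either side of one value won't suffice.

Conversion medium must be chosen by starting cell. Human glial progenitors achieve about twelve times the TH efficiency in additive-free B27/Neurobasal, with growth factors and doxycycline, that they do in NDiff227 with CHIR99021, SMAD inhibitors and valproate. Fibroblasts prefer an N2-supplemented DMEM/F12:Neurobasal base and are helped by CHIR99021. Neither fact tells us what pericytes want.

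Test both sources in all three bases, each with the whole cocktail, without CHIR99021, without valproate, without SMAD inhibitors and without any cocktail. Hold doxycycline and growth factors constant, repeat with independent batches, and compare TH-positive cells per well using each source's best medium.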